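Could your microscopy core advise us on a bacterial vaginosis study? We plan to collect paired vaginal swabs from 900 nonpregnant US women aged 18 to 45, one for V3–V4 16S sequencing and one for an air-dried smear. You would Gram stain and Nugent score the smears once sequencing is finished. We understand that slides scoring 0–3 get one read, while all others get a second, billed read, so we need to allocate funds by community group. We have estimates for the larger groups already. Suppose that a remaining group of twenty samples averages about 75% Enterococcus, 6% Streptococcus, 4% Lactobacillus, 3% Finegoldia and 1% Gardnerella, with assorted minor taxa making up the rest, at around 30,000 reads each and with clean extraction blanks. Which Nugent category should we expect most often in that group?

My first instinct is intermediate, 4–6. Nugent scoring ignores Gram-positive cocci, so a smear containing nothing else earns four points for absent lactobacilli and none for Gardnerella-like or curved rods. With clean blanks and 30,000 reads, I have little reason to dismiss the Enterococcus as contamination or sampling noise. A score of 7–10 looks unlikely with so few organisms of the relevant shapes.

But four is only one point above your billing boundary, and it assumes that the reader sees no lactobacilli. The score uses counts per field, not percentages. Fewer than one lactobacillus per field on average earns three points, one to four earns two, and five to thirty earns one.

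If I imagine 200 bacteria per field and treat read shares as rough cell shares, I get 200 × 0.04 = 8 lactobacilli, worth one point, and 200 × 0.01 = 2 Gardnerella, worth two. That totals 1 + 2 = 3. At 100 per field, four lactobacilli and one Gardnerella give 2 + 2 = 4. Low Lactobacillus abundance therefore doesn't guarantee an intermediate score, and these averages may hide samples lacking either organism.

I also have to consider what the dominant cells look like. Enterococci are often elongated and lie in pairs or short chains, so some could be counted as Gram-positive rods. That is a risk rather than a certainty, but at 75% abundance even occasional miscounting would lower the score. Sparse smears, or minor taxa counted as small Gram-variable rods, would push the other way.

On balance, I expect 0–3 most often, with a substantial intermediate minority, although I am only about 55–60% sure. A low score here would not establish Lactobacillus dominance. I would budget this group as mostly single reads, while holding a reserve for up to twenty second reads because it sits so near the boundary.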